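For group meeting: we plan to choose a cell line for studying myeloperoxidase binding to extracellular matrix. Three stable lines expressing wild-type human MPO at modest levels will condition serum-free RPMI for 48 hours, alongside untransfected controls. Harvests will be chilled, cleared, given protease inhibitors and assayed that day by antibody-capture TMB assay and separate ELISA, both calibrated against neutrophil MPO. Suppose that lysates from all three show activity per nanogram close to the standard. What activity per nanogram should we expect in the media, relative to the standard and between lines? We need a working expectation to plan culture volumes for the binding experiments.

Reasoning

The lysates show that all three lines can make active, haem-containing enzyme. Secreted MPO is likely to be largely the proform, but haem-loaded proMPO is active, so incomplete processing alone need not lower activity. Capture and washing should remove protease inhibitors and medium components that interfere reversibly with TMB, and chilled, same-day handling limits losses after harvest.

That leaves up to 48 hours at 37°C in the medium, which is also a reaction mixture for MPO. Cells release hydrogen peroxide, and medium components generate more, especially riboflavin under light. Standard serum-free RPMI has neither pyruvate nor serum catalase to remove it, and it supplies abundant chloride. Secreted MPO can therefore turn over continuously and irreversibly damage its own haem. Methionine and other amino acids will scavenge released hypochlorous acid, but may not protect the active site. With modest expression, even a small peroxide supply is large relative to the enzyme present.

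Inactivated protein would probably still register in the ELISA, lowering activity per nanogram. Intracellular enzyme is comparatively sheltered, so the lysates cannot exclude this, and untransfected controls only establish background. Since lines differ in peroxide production, peroxide removal and MPO output, their losses need not match.

The working expectation is therefore activity per nanogram below the neutrophil standard, possibly severalfold, and unequal between lines. The direction is reasonably likely, but the size cannot be predicted from these facts. Before fixing volumes, condition a small culture of each line with and without catalase present from the start, and run both assays. Then choose the line and scale the cultures by active MPO recovered per millilitre in whichever condition better preserves specific activity.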